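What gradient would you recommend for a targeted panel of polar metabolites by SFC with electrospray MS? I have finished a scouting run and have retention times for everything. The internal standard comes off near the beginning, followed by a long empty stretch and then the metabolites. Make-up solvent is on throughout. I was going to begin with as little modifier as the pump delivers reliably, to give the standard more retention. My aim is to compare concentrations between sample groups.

Start the gradient a few points below the modifier level your first metabolite needs. To find that level, subtract the gradient delay from its retention time and read the programmed composition at the resulting time. If you get 14%, begin at about 10%.

Going as low as possible would leave the standard eluting in CO2-rich fluid. The spray can become intermittent there even with make-up solvent, so the peak arrives on schedule but varies in size. Because every metabolite is divided by it, the whole panel becomes noisier and group differences get harder to see.

How much a higher start helps is not well documented and depends on your setup. Test it with about six injections of spiked matrix at each start, looking at the relative standard deviations of raw areas as well as ratios. Make sure the first metabolites still separate, since any that require low modifier would rule out this change. If the standard no longer clears the solvent front, or ratios scatter more than raw metabolite areas, switch to a standard within the panel's elution range.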